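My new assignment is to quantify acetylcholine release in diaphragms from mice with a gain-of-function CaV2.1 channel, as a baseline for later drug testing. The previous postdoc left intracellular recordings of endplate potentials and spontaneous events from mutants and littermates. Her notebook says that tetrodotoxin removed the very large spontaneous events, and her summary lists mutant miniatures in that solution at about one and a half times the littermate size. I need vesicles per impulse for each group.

What stands out is that the miniatures stayed large after tetrodotoxin removed the giants. At an overactive terminal, they could still contain multiple vesicles, and dividing by them might lose a third of the release. That idea rests on indirect evidence from flies, so I must test it in mice.

I will omit tetrodotoxin and reduce calcium until about 80% of phrenic nerve stimuli fail, finding the concentration separately for mutants and littermates. One shared solution could leave the mutants releasing several vesicles at once. With stimulation well above threshold, I will collect roughly 100 responses at the right latency and read q from the first amplitude peak above zero. That peak should not move when I reduce calcium further.

For the normal endplate potential V, I will use m = V/[q(1 − V/D)], where D is reversal minus resting potential, after confirming similar resting potentials and input resistances in both solutions. If q turns out to equal the mutant miniatures, the ordinary ratio will do.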